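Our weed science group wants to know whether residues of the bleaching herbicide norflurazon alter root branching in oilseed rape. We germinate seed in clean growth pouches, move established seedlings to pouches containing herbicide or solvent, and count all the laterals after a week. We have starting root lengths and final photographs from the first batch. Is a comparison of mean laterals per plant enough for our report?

Split each count at the place where the tip was when exposure began. Norflurazon inhibits phytoene desaturase, as fluridone does. In Arabidopsis, moving seedlings onto this class of inhibitor increases lateral number along existing root, probably through a brief auxin surge, but suppresses branching along later growth. If rape behaves similarly, a badly disturbed plant could have a normal total. Looking only at fresh growth would miss the stimulation, and you might wrongly attribute high density entirely to stunting.

For your first batch, estimate the dividing point from the starting lengths. Next time, mark the tips on the pouches and photograph daily. Tabulate emerged laterals and length for the upper and lower segments, and test each against the equivalent control segment. Begin with days three to four, since a week may merge an early response with prolonged carotenoid shortage.

Both the pattern and its timing need confirming in your crop, which the daily series will let you do. Seedlings germinated in contaminated material have no pre-exposure segment, so this split cannot be used for them.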